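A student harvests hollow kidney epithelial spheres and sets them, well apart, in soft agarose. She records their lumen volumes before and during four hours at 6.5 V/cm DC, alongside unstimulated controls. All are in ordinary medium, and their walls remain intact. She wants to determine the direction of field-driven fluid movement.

Compare baseline-normalized volumes directly with the controls.

1. How should she read the comparison? After she divides each volume by its starting value, a rise above controls indicates net inward transport.

2. When would this reading mislead? In domes attached to monolayers, field-driven migration can cause deflation despite inward transport, probably through rim failure. Migration must then be stalled and local stillness verified.

3. Does she need that precaution? She does not, because separate spheres in agarose have no surrounding monolayer to pull on them. Her untreated measurements answer the question.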